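A quick look at a bone graft section can find fat where there is none. Grafts grown from cells in gel may contain round, empty spaces, probably remnants of the gel, that resemble marrow fat. Staining for a fat-cell marker tells them apart.

A quick look at plant geminiviruses can similarly find correct assembly where it has failed. Two shells lying together resemble the true twinned particle, and only a straight junction across the full width shows that they are fused. Each case needs a second property that the imitation lacks.

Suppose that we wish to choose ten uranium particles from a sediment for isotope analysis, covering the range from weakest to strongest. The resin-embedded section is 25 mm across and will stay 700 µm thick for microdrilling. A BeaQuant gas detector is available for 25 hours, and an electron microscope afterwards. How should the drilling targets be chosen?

The targets will be picked from simple marks in an image. Such marks rarely have just one possible source, so some candidates may be something else entirely. As gel spaces stand in for fat, and loose pairs for fused ones, surface air pockets can stand in for weak particles once a section exceeds about 100 µm. The cause is probably charge buildup and discharge. The faint end of our selection could thus be spent drilling empty resin.

The second property in this system is constancy of count rate. Energy spectra discriminate poorly, and a pocket moves with the section exactly as a grain does. Divide the run into 25 hourly bins and plot the fraction of each spot's counts in each. Set aside spots that rise for roughly 4–10 hours and flatten, which are probably pockets, and those that fade, which are probably dust or electronics. Overlay the map on an electron micrograph to look for bubbles and pits. Choose the ten from spots that have enough counts to show a steady rate, and check their composition by elemental mapping.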